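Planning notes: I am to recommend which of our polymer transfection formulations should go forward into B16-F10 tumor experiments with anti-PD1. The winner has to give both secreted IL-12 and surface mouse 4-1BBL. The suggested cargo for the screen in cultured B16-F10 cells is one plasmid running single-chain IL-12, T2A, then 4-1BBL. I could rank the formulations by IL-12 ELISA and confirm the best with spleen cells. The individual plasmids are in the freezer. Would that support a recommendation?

The usual shortcut is to let the secreted protein stand for everything in the reading frame, and with this cargo it fails. T2A makes two proteins from one frame, but in cultured B16-F10 cells, 4-1BBL placed after IL-12 and T2A barely stains at the surface while IL-12 comes out well. I could pick an excellent polymer and still send forward a treatment missing one of its two signals.

The cargo therefore gets fixed before I rank anything. I'll put 4-1BBL at the start, with its membrane anchor intact, no signal peptide added and its stop codon removed. T2A comes next, and then IL-12 with its own signal peptide and a stop. In these cells, that order gives about as large a share of ligand-positive cells as the individual plasmids, and IL-12 is still secreted.

Using our standard reagent, I'll compare it with the two individual plasmids together and with empty vector. Each well will be seeded with 10,000 cells and get 600 ng of DNA in total. At 48 hours, intact cells go to flow cytometry for 4-1BBL and supernatants go to ELISA.

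If both values land within about twofold of the two-plasmid wells, the cargo is ready. If both fall short, I'll look at transfection first. If just the ligand is absent, I'll screen with the individual plasmids.

For the spleen-cell step, I must compare polymers carrying identical cargo. The ligand-first plasmid induces around sixfold less interferon-gamma than the pair in this co-culture, and I could mistake that for a delivery difference. It doesn't disqualify the plasmid, because survival of tumor-bearing mice on anti-PD1 is similar with either format, even if true equivalence remains unproven.

I'll reclone now, score every formulation on both products, and recommend the best one that also stimulates spleen cells.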